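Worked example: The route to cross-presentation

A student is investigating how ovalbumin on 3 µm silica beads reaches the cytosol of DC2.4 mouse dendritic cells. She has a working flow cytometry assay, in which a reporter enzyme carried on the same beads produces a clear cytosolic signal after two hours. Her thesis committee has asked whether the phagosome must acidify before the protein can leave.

Most people would add 0.5 µM bafilomycin A1 and read undiminished escape as pH independence. However, pump inhibition can leave a modest pH drop sufficient for escape, so that outcome argues only against a need for strong acidification. The effect has not been seen consistently across laboratories, and the student must look for it herself.

Two additions matter most. The first is a two-hour time course with matched pHrodo beads, read in live, chilled cells after external beads have been marked with antibody for exclusion. The quantity (drug signal − starting signal)/(vehicle signal − starting signal) estimates the surviving response. Absolute pH requires ionophores and reference buffers.

The second is a parallel escape assay in ammonium chloride, maintained at the lowest concentration that keeps pHrodo flat and checked for interference with the reporter.

Inhibition by both agents supports an acid requirement. Inhibition by the base alone leaves mild acidity as a candidate, alongside swelling and disturbed trafficking. Escape under both, with neutrality verified, shows acidification to be dispensable within the detection limit established by titrating the cargo.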